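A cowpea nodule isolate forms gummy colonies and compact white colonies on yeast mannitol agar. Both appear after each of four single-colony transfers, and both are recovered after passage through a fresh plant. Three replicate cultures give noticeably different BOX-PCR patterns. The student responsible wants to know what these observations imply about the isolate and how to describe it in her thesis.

Start with how a colony arises. It descends from whatever landed at that spot, whether one cell or several.

A cell that switches form gives a colony containing two types. So does a clump of two different bacteria, and if they stay associated, every transfer repeats the result. A nodule can likewise admit both, including a partner unable to nodulate. Since both explanations predict persistence, persistence cannot choose between them.

Their predictions diverge once the cells are apart. Partners should give stable, genetically distinct lines, whereas one dimorphic strain should give genetically matched types that may keep switching.

The procedure follows from this. Vortex a single colony at full speed for five minutes in buffer with sodium deoxycholate. Killing a partner would also produce uniform plates, so choose a dose both survive from a dilute series with a detergent-free control. Dilution-plate, wait at least seven days, and propagate several colonies per type. Compare their morphology, fingerprints, 16S sequences and individual behaviour on cowpea.

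Clumping is the probable mechanism but remains unproven, so let the descendants decide the description.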